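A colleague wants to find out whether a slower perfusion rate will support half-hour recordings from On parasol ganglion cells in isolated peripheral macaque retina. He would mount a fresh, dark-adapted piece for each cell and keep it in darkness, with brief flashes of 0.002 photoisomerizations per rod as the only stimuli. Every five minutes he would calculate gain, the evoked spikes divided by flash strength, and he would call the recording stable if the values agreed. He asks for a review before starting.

The plan is sound. Dark checks can mislead when background light comes between them. In On parasol cells of isolated peripheral macaque retina, dark gain sits slightly below the peak reached in dim light, and it moves closer to that peak after a background, which can pass for drift.

His tissue starts fresh and receives only dim flashes, so no background separates any two readings. He should compare the repeated dark gains as proposed and accept the recordings in which they agree within trial-to-trial variability.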